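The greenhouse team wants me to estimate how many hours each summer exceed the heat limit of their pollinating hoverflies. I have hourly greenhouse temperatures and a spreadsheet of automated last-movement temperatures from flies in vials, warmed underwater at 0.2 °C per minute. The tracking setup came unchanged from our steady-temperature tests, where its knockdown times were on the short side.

Most people would count hours above the spreadsheet mean and call that cautious. I could be undercounting them. A static noise threshold may let artifacts through in warming water, and one detection five minutes after coma adds 1 °C, despite any missed twitches. This bias is not established for our rig, so I will reset the threshold from dead flies ramped to the end, rescore, and check automated minus manual endpoints on a subset. Only then will I count hours, using the validated limit, because this question needs an absolute temperature.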